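When you prepare histologically stained tissue for proteomics, the order of clean-up and alkylation can decide how much peptide you recover. In formalin-fixed, paraffin-embedded (FFPE) human brain stained with hematoxylin and eosin (H&E), reducing and alkylating in the lysate before SP3 bead clean-up loses up to 80% of the peptide yield relative to unstained tissue. This usual order also makes protein profiles cluster by stain instead of by donor. The loss is easy to miss, because protein identification counts stay similar when equal peptide amounts are injected.

Eosin is probably responsible, since nuclear staining alone does not cause the loss. One possible explanation is that eosin reacts with iodoacetamide and modifies proteins in a way that hinders digestion. Another is that stained protein binds to the beads or digests off them poorly in the usual order. The remedy is the same either way.

Bind and wash the proteins on the SP3 beads first, then reduce, alkylate and digest with trypsin. This restores yield to about that of unstained tissue, and profiles cluster by donor. For the on-bead steps, a reasonable starting point is to apply the usual lysate conditions in your digestion buffer: 10 mM DTT for 45 minutes at 50 °C, then 20 mM iodoacetamide for 45 minutes at 22 °C in the dark.

Before committing scarce specimens, split lysates from matched H&E and unstained sections between the two orders, and measure peptide yield from equal amounts of tissue. If H&E yield is low only in the usual order, you have this problem and reordering fixes it. If there is no gap, the usual order is not costing you yield. A gap in both orders points to a loss that reordering does not cure, or to dye interfering with the assay, which you can check by spiking a peptide standard into each digest.

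The loss and its remedy hold for brain extracted in SDS/Tris, treated with DTT and iodoacetamide, and bound to beads in acetonitrile. Check first in other tissues, frozen sections or microdissected samples, and with other staining recipes, alkylating agents or clean-up conditions.

Reducing and alkylating in the lysate is still right for unstained tissue, including when H&E is used only on an adjacent guide section. When the FFPE section you will digest by SP3 is itself H&E-stained, clean up the proteins first, then reduce and alkylate.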